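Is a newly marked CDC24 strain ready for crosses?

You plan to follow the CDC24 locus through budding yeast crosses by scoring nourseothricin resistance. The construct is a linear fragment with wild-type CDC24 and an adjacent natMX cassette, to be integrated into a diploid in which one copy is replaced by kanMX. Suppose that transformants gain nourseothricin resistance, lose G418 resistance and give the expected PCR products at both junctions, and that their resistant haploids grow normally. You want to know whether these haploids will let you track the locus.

They will, and the checks you have are the right ones for this purpose.

More is needed when a fragment is meant to deliver point mutations scattered along CDC24. Such an allele can replace the deletion marker and pass locus PCR, yet leave haploids wild type at one or both of the two sites closest to the 5′ end. In that kind of experiment, the whole allele must be sequenced from the final haploid before a phenotype is assigned to the mutations.

Your fragment carries the wild-type gene, so it has no designed substitutions to lose. All you need to establish is that natMX sits beside CDC24, and position is exactly what marker exchange and junction PCR report. The swap in resistance indicates that the fragment replaced the deletion cassette, and the two PCR products confirm its place on the chromosome. Sequencing the coding region or switching to a plasmid would add nothing to that answer.

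Choose a resistant haploid of the mating type you need, freeze a stock, and set up the crosses, scoring nourseothricin resistance in the progeny.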